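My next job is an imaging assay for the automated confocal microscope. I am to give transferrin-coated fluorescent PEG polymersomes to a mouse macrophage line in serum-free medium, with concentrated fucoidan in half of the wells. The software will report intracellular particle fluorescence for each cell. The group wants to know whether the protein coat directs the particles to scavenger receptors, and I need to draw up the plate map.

My default would be to compare coated wells with and without fucoidan, but that treats fucoidan purely as a blocker. At high dose it increases uptake of bare PEG-b-PPS polymersomes in serum-free RAW 264.7 cells. The cause is unknown, and I need to see whether our cells and reagents do the same. Switching from cytometry to imaging would not remove a change in uptake.

So I need bare and coated wells, each with vehicle and an identical fucoidan dose. I will wash off serum first, subtract the background of particle-free cells, and check viability and surface SR-A1.

I will examine the bare wells first. If they brighten while coated wells dim, I have support for a coating-dependent, fucoidan-sensitive route. If they brighten and coated wells hold steady or brighten too, I cannot exclude the receptors. Unchanged bare wells allow the ordinary reading, and dimmer ones mean that I cannot credit inhibition to transferrin alone.

All four conditions go on the same plate, and I will name no receptor without a specific follow-up test.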